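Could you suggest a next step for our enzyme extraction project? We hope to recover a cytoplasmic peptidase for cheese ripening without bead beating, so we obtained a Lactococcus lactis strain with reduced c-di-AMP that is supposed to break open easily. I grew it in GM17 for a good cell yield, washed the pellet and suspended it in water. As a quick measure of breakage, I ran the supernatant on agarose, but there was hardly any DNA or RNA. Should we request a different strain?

Change the production broth first, because GM17 can leave these cells resistant to water even after washing. Keep it for the seed culture, then dilute 1:100 into glucose-yeast extract broth without NaCl. Harvest around OD600 0.5 and repeat your extraction beside identically grown wild type and your GM17-grown mutant. Include one mutant culture in the new broth with 0.2 M NaCl, solely to check that salt suppresses release. The unsalted glucose-yeast extract mutant should give the brightest bands. Those bands cannot establish enzyme yield, so measure peptidase activity before scaling up.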